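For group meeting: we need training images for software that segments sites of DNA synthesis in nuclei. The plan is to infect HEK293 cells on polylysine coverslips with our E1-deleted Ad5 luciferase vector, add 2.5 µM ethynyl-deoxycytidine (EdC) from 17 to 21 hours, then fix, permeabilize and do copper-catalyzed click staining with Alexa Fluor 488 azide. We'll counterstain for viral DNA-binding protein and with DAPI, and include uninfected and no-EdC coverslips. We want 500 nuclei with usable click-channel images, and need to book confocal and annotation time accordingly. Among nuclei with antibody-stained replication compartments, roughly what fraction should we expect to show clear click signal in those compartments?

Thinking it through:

The first issue is whether the vector replicates. HEK293 cells supply E1, so it should, and 17 to 21 hours falls within active viral DNA synthesis. Polylysine limits the loss of rounding cells, and the small azide should reach DNA in replication compartments without denaturation. On those grounds, most antibody-positive nuclei would be expected to label.

That assumes the cells turn EdC into something a polymerase can use. In human cells, EdC reaches DNA largely after deamination, as EdU, with little incorporated as the cytosine analogue. Labeling therefore depends on the host's nucleoside metabolism, and HEK293 cells have very little cytidine deaminase. A dose that works in a deaminase-rich line may give almost nothing here.

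Phosphorylation by deoxycytidine kinase followed by dCMP deaminase offers another route, but it is doubtful that this would supply enough from 2.5 µM over four hours against the natural nucleotide pools. Adenovirus encodes no nucleoside kinase or deaminase to fill the gap. Compartments could thus stain strongly for DNA-binding protein while remaining dark in the click channel. Weak or absent S-phase labeling on the uninfected coverslips would fit this explanation, though failed click chemistry would look the same.

The expectation is therefore that only a small minority, perhaps under one in ten and possibly almost none, will show clear compartment signal. Poor labeling seems more likely than not, while the number itself is rough. At that yield, 500 usable nuclei would mean screening at least 5,000.

The better plan is to substitute EdU, which bypasses deamination, and to run one pilot with EdU and EdC coverslips side by side before booking. If EdU labels most compartment-bearing nuclei, as expected, time for about 700 to 1,000 such nuclei should suffice.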